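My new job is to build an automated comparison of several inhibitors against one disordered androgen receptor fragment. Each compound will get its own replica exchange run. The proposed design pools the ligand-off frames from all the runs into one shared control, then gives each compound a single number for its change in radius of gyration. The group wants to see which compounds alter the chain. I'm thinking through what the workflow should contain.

A quick version could credit compounds with compaction they don't cause. Unbound frames of this fragment are more expanded than a separate ligand-free simulation, and pooling won't cancel an offset that the runs share. My single number could also overlook a compound that increases compact helical states while leaving mean size alone. So I need a different control and a second coordinate. I'll add a protein-only run with the same protocol and similar length, map size against helicity, and report each compound's bound size and compact helical population relative to that run, with blocking errors.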